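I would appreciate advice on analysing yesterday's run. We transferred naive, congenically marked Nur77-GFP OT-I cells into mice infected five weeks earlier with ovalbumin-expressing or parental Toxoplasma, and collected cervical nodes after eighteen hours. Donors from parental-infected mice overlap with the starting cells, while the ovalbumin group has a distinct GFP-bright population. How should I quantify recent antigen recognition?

Your parental controls stay at baseline while the ovalbumin group turns bright, so the reporter is distinguishing antigen in this experiment. The concern arises with expanded cells left for a week in chronically infected hosts, where GFP can match between groups and division-dye dilution must decide. Your naive cells have had no culture stimulation and little time to divide or lose GFP. Go ahead with the usual analysis. Set the GFP threshold on parental-group donors, calculate the percentage of positive donors per mouse, and compare the two infections.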